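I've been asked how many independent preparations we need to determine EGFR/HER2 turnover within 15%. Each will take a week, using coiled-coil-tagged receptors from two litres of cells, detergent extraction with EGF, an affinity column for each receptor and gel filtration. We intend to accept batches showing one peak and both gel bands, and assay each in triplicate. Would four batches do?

Before calculating any variance, I should ask whether our acceptance test could pass more than one kind of molecule. Related species of matching size merge into one signal, and they do so in every replicate. A true gene knockout can keep yielding a normal RT-PCR band because a transcribed copy elsewhere in the genome gives a product of the same length. Repeating the PCR just repeats the mistake.

My extra species would be the EGF-driven EGFR homodimer. Four batches could agree beautifully and all read high if it is the faster enzyme, or low if it is slower.

Tethering, double affinity purification and gel filtration can leave the two dimers near 1:1. The reason is unknown and the evidence sparse, from receptors lacking kinases, so composition goes first on my schedule. For each pool I'll measure the EGFR:HER2 molar ratio R by quantitative mass spectrometry, taking the heterodimer fraction as f = 2/(R + 1) if only those dimers are present. I'll also book matched assays of the homodimer rate, k_AA. Assuming independent contributions, which is untested here, heterodimer turnover is [k_obs − (1 − f) × k_AA]/f.

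One extra batch, with its own R, will have EGFR's dimerization arm (precursor residues 266–281) replaced by a linker, which disrupts homodimers but preserves HER2 binding and phosphorylation. I'll choose the replicate number once I've propagated the uncertainty in f.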